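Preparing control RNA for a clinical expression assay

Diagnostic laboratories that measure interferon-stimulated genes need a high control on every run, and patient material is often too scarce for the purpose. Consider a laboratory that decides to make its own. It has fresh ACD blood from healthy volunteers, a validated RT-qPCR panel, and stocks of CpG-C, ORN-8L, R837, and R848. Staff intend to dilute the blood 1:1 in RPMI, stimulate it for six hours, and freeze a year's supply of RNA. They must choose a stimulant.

CpG-C is the tempting choice because it induces interferon well in isolated mononuclear cells (PBMCs). Yet an agonist's effect depends on its chemistry and surroundings as well as its receptor. In short incubations of ACD whole blood, CpG-C and ORN-8L tend to induce IL-1/NF-κB genes while leaving interferon-stimulated genes near baseline. The intended high control could therefore read as negative. An effect of plasma on oligonucleotides has been proposed, but anticoagulant and cell composition may also contribute.

This guidance rests on little evidence, and experience differs among laboratories. Verify it on a small scale as follows.

1. Group the candidates by chemical class. CpG-C and ORN-8L are oligonucleotides, whereas R837 and R848 are small molecules.

2. Select a small molecule for the interferon control. Expect RNA from R848-treated blood to be rich in inflammatory transcripts too. If the material must represent TLR9-driven interferon, prepare it from PBMCs unless a pilot shows that blood will serve.

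3. Test a dilution series of any oligonucleotide still under consideration in blood and PBMCs from the same volunteers. Include untreated wells, R848 to show that interferon can be produced, and recombinant IFN-α to show that it can be sensed.

4. Determine what percentage of IFIT1, ISG15, MX1, and RSAD2 reach at least twice the volunteer's untreated level. Do the same separately for IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. Only the first figure bears on suitability as an interferon control.

5. Consult the controls before discarding a stock. When they pass and an oligonucleotide induces interferon in PBMCs alone, suspect the blood matrix. For CpG-C, flow cytometry for B-cell activation provides a further test of activity. Rule out endotoxin before assigning inflammation to the oligonucleotide, and do not assume that its intended receptor is responsible.

6. Scale up using exactly the conditions that passed. A different anticoagulant, dose, delivery reagent, or incubation time may change the outcome.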